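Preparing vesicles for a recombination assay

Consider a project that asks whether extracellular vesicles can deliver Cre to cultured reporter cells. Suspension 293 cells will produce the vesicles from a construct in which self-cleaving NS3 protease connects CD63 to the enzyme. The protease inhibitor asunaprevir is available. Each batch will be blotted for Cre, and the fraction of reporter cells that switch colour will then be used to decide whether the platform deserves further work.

The bands on such a blot arise from one protein in two states. Uncut fusion runs near 100 kDa, and Cre cut from its anchor runs near 38 kDa. Production conditions largely decide the balance.

It seems logical to inhibit NS3 in culture and warm the purified vesicles to release their cargo. However, this gives almost entirely tethered Cre, so a negative reporter result would say little about delivery of the released enzyme. Drug-free production yields cleaved Cre alongside some fusion. Warming for up to 72 hours adds no appreciable cleavage to either preparation.

Transfect in serum-free medium without asunaprevir and harvest at 48 hours. Isolate at 4°C by differential centrifugation, iodixanol flotation and a PBS wash. Use the vesicles fresh or keep them at −80°C.

Delivery needs its own test, since it is not established for NS3 vesicles. The C1A/S155D DnaB mini-intein gives more cleaved Cre, and its vesicles activate reporter cells with chloroquine but not without it. About 50 µM works, subject to a toxicity check. Assay drug-free, unwarmed vesicles, and change to the intein if cleaved Cre is scarce.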